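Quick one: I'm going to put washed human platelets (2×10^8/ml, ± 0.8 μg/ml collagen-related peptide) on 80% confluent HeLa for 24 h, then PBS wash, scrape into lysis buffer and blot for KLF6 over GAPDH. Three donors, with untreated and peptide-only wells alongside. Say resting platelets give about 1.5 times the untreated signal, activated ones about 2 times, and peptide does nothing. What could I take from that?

My first thought is that the treated lysates will contain something the controls lack, namely platelets that survive the PBS wash. Each millilitre added carries roughly 0.3 mg of platelet protein, comparable to a well of HeLa, so even 10% retention would contribute noticeably. Activated platelets probably stick more, so I can't assume this cancels.

Which way would it push the ratio? Platelets contain plenty of GAPDH, but they have no nucleus and I'd expect little KLF6, a nuclear transcription factor. To create your result, they would need to be richer in KLF6 relative to GAPDH than HeLa cells are, which seems unlikely. Carryover should instead shrink the increase. A platelet-only lane would check this cheaply.

I also doubt that resting platelets stay resting for 24 hours on tumour cells. Partial activation would narrow the gap between your treatments, but it wouldn't create one.

So I'd take it that platelets raise KLF6 protein in HeLa, and that activation strengthens the effect, provided the ordering holds across donors. The peptide alone doesn't explain it. I'd treat 1.5-fold and 2-fold as possibly slight underestimates, describe the resting group as having no added agonist, and leave open whether contact or released factors are responsible.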